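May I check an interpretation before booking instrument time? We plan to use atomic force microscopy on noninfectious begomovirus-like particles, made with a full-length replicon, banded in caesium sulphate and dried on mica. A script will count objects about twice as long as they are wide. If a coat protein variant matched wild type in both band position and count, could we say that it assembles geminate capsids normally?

Your script would infer a structure from its proportions, and geometry alone admits anything that happens to fit. Gel researchers meet this when loose droplets of matrix inside pores are read as pore walls. The software traces them faultlessly, yet gives them the wrong meaning and underestimates the pores.

You could trace an elongated object just as faithfully and have a double, two isometric shells that merely sit together. With full-length DNA, a variant lacking a functional geminate interface can make these in quantity, at wild-type density. I suspect that your probe tip would blur the distinction, so a defective variant could score as normal. You could claim paired particles and probable encapsidation, but no more.

Put some of each preparation on grids for negative-stain electron microscopy. Without knowing which sample is which, count as geminate only the pairs whose halves meet along a straight line spanning the full width. Record rounded pairs as doubles, and count singles too. Say that assembly is normal only if the true geminate fraction matches wild type.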